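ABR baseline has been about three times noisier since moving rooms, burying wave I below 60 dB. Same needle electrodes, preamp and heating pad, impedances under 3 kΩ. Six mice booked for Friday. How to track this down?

Mains pickup or a ground loop in the new room is the likeliest cause. You can hunt it without a mouse by putting the three needles in saline at the usual position and viewing the unaveraged signal and its spectrum.

Peaks at 50 or 60 Hz and their harmonics mean mains. Unplug the heating pad first, since the same pad can be noisy on different wiring, then lights, chargers and monitors one at a time. Run the rig from one outlet, ground the cage at a single point, and check that its ground lead was reconnected after the move. Braid the electrode leads and keep them away from power cables.

Higher-frequency spikes suggest LED drivers or switching supplies, which need turning off or moving. Noise that comes and goes suggests a freezer or motor, possibly next door, so try shifting the rig. If saline is quiet but a mouse is noisy, check anaesthetic depth and that body temperature holds at 37 °C.

Try one mouse before Friday. If it's still bad, use the old room, because averaging away threefold noise takes nine times the sweeps.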